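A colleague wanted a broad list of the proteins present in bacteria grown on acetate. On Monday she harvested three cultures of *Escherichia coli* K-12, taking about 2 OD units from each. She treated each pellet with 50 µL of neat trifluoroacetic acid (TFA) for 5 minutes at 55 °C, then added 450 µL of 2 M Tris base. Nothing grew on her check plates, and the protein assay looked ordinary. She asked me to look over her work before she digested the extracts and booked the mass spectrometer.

Her preparation is appropriate, and she should carry on.

Brief TFA treatment is a concern with *Staphylococcus aureus*, where it can kill every cell and give a normal protein reading while delivering only about a third of the peptide identifications that bead-beating would. An untested organism also needs a direct comparison of the two methods, because plates and protein assays cannot reveal that loss.

Her cells, however, are ordinary laboratory *E. coli*, for which TFA gives about the same depth as bead-beating. That is my reason for approving the extracts. She has no need to regrow the cultures or add a mechanical step.

I went through the full procedure with her.

1. Harvest about 2 OD units per sample. Her pellets were the right size for the volume of acid.
2. Add 50 µL of neat TFA in a fume hood and incubate for 5 minutes at 55 °C. She kept to these conditions, well short of the heat that causes substantial hydrolysis.
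3. Neutralise with 450 µL of 2 M Tris base, as she has done.
4. Take 20 µg of protein forward. For our usual cleanup, bind it to 150 µg of magnetic SP3 beads in 70% ethanol, and wash three times with 80% ethanol and once with acetonitrile.
5. Reduce and alkylate the protein, then digest overnight at 37 °C with trypsin at 1:50.
6. Inject equal amounts of peptide with the same acquisition settings, and search against the K-12 protein database.
7. Report coverage as the number of proteins with at least two peptides divided by the number of protein-coding genes. Roughly a third to a half is common for a single run.

She can start the digests this afternoon and book the instrument as planned.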